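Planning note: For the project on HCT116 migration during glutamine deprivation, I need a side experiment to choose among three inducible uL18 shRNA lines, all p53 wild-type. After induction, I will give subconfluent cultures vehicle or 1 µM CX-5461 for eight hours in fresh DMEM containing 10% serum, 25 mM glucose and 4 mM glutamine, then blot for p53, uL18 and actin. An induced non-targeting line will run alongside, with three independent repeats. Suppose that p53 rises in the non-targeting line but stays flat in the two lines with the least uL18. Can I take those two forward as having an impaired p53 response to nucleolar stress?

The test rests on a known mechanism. When ribosomal RNA synthesis stalls, unassembled uL18 joins uL5 and 5S RNA in inhibiting MDM2, and p53 accumulates. Depleting uL18 should blunt that rise. Could p53 instead stay flat because the treatment never imposed the stress? Starved or crowded cells might respond differently, but these are subconfluent and spend eight hours in fresh medium with serum, glucose and 4 mM glutamine. The deprivation belongs to the migration project and does not enter this test. Moreover, the rise in the induced non-targeting line shows that this dose works in this medium with the inducer present.

CX-5461 can also damage DNA, but a route to p53 that bypassed uL18 would tend to hide a defect instead of creating one. A peculiarity of one line is unlikely when the flat response appears in two, follows the depth of depletion and holds over three repeats. Slower translation might contribute, but choosing lines does not require the defect to lie solely in MDM2 inhibition.

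On that result, both lines can go forward as having an impaired p53 response to nucleolar stress, with the experiment run as planned.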